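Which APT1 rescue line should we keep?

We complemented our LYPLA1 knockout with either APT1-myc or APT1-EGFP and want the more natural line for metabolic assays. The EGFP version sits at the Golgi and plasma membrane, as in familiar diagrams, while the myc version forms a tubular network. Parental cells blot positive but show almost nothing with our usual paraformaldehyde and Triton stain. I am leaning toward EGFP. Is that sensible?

The myc line is probably the better match. Native APT1 appears to be largely mitochondrial, and attaching a fluorescent protein of about its own size seems to produce that familiar distribution. To decide, you need to see the parental protein, whose epitope is likely inaccessible after Triton.

Fix and quench parental, knockout and rescued cells on glass. Leave out the Triton and perform denaturing antigen retrieval: cover them with pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA for half an hour, then hold the plate at 95°C for five minutes without letting the glass dry. Once it cools, wash at least three times with PBS, block overnight in 0.5% BSA, and stain for APT1 alongside TOM20 or GM130.

Keep the line that resembles the parental cells. The evidence is narrow and other groups' results are mixed, so process a Triton set too and trust only staining that is absent from your knockout. Harsh treatment may also strip soluble protein, so a dim cytosol does not rule out APT1 there.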